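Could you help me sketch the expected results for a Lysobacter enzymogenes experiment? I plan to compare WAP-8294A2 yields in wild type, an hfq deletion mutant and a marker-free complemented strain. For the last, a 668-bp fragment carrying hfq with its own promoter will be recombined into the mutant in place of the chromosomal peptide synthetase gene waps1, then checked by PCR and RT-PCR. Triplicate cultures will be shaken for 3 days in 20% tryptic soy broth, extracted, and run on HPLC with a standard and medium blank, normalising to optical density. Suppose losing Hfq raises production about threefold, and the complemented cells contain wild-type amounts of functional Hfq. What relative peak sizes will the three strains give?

I'll start with what the detector sees, which is UV absorbance from whatever elutes at the WAP-8294A2 retention time. That peak reports on Hfq only if each strain still has the machinery to make the compound. Wild type and the deletion mutant both do, so their normalised peaks should stand at about one to three.

My first instinct is that restoring Hfq brings the third strain back to one. But where is the gene going? It replaces waps1, which encodes one of the nonribosomal peptide synthetases that assemble WAP-8294A2 itself. Without that enzyme the peptide cannot be built, however normal the regulation is. PCR and RT-PCR would both look right, because hfq really is present and expressed. This is a complete block, so it overwhelms any threefold regulatory effect.

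What would I see if complementation had failed altogether? I would see the same missing peak. That makes the result easy to misread as strong repression by restored Hfq, when it says nothing about Hfq at all.

Could something else supply a signal there? A broth component would show in the medium blank, while a co-eluting bacterial metabolite would not. Either might leave a small bump, but neither is likely to approach the wild-type peak, and its spectrum or mass would distinguish it from the standard. The related WAP-8294A compounds come from the same assembly line, so they should disappear too.

I would sketch wild type, mutant and complemented strain at about 1 : 3 : 0, with the last at background. To get the informative 1 : 3 : 1 pattern, I would restore hfq at its native locus, insert it at a neutral site outside the waps cluster, or supply it on a plasmid with empty-vector controls in the other strains.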